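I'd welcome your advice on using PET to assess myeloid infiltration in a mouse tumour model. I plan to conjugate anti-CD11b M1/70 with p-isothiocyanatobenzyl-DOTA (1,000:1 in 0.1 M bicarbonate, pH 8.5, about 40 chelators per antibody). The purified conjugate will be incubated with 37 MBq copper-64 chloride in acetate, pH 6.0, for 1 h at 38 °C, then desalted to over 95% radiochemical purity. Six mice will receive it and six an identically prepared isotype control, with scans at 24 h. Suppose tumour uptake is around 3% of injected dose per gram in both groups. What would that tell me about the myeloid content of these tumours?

Let's start with what we are injecting. An IgG has roughly 80–90 lysines, and isothiocyanates react with accessible amines, including any near the binding sites. A few chelators are usually tolerated. At 40, we have modified nearly half the lysines, replacing positive charges with bulky, negatively charged groups. Substantial loss of CD11b binding is likely at that loading, along with faster clearance to the liver. Our 95% radiochemical purity only tells us that the copper travels with the protein.

Now we look at the tumour. An IgG that binds nothing can reach a few percent of injected dose per gram through leaky vessels and poor drainage. If we have inactivated M1/70, we have effectively made two control antibodies, and we would expect matching uptake whether the tumour is full of myeloid cells or nearly empty.

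We should also consider the large CD11b pool in spleen, marrow and blood, which can capture a small dose of active antibody before it reaches the tumour. The scans help us separate these explanations. Strong spleen and marrow uptake above the isotype would indicate retained binding and a possible sink. If those organs also match the isotype, the tracer has failed, which I think is likelier with this conjugation.

So 3% in both groups tells us essentially nothing about myeloid content, and most likely reflects nonspecific accumulation of an overmodified antibody. We should reduce the chelator excess to roughly 10–20-fold, adjusting to reach about two to five DOTA per antibody. Before imaging, we measure the immunoreactive fraction on CD11b-positive cells, looking for roughly 70% or more, with binding blocked by unlabelled M1/70. Then we confirm splenic targeting, adjust the antibody mass for the sink, and compare tumour uptake with CD11b flow cytometry or histology.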